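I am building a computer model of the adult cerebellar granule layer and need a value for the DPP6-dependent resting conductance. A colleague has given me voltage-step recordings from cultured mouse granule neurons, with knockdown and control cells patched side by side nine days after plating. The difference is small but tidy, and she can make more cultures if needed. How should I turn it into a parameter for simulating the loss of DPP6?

Cultured granule neurons keep changing electrically until about two weeks, when DPP6 knockdown affects conductance much more. Your day 9 difference probably gives too small a parameter, and matched controls cannot supply the undeveloped effect. Ask for interleaved recordings on days 14–18, after confirming that controls fire repetitively and show steady resting potential and input resistance across days. Calculate G = ΔI/ΔV near rest and use control minus knockdown as your culture-based estimate. Do not scale up the old value, because the timing evidence is only qualitative and provides no correction factor.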